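Samples can carry the means of their own concealment. Extract DNA from cat faeces, and inhibitors can come along that slow PCR until a parasite goes undetected. Control DNA in water amplifies happily, so you see the problem only by adding it to the extract. Any test proved in clean liquid has this blind spot.

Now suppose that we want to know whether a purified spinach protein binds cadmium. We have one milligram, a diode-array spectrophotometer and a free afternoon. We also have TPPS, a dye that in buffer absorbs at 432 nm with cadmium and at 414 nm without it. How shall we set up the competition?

Those wavelengths are our control in water. What comes along in the real cuvette? Protein does, and proteins can bind the metal-free dye, shifting it far enough to the red to look as though it never lost its cadmium. If ours does that, we'll dismiss a true binder.

You can wash faeces before extraction, but we can hardly wash away our protein. Instead we discourage the binding with 0.1% SDS. Form the complex from 2 µM TPPS and 6 µM cadmium sulfate in HEPES at pH 8.0, add the SDS, then add protein to 0.05 mg/mL. Before believing a negative, put the chelator EDTA into that very cuvette. If released dye is visible there, the 414 nm peak should appear.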